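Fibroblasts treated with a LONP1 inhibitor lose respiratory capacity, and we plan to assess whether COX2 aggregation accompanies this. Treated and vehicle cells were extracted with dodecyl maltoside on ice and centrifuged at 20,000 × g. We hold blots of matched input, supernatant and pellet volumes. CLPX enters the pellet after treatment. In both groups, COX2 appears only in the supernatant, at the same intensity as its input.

We will quantify the existing blots as pellet/(pellet + supernatant) and report total COX2 separately. When a membrane protein pellets after gentle extraction, a comparison with lysate sonicated before the spin is needed, because easily dispersed material can pass for resistant aggregate. Here COX2 is fully recovered in the supernatant, leaving nothing for sonication to release. The standard analysis therefore stands without an added arm. We will report no detectable sedimenting COX2 aggregates under these conditions, with CLPX showing that the assay recovers insoluble protein.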